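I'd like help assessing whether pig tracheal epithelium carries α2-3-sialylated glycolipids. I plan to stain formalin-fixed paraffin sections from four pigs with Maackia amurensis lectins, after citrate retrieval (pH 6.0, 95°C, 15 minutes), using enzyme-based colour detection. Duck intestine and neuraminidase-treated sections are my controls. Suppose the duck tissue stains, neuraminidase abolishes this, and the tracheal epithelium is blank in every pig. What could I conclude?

If the conclusion were that pig trachea lacks these glycolipids, and it proved wrong, the likeliest cause would lie before any lectin was applied. Formalin crosslinks proteins but does little to anchor most glycolipids. Paraffin processing then passes tissue through graded alcohols, xylene and hot wax, and dewaxing repeats the solvent exposure. These steps extract membrane lipids, including much or all of the ganglioside pool. Such loss is expected in routine processing, and citrate retrieval cannot restore molecules that have been washed away.

The controls cannot detect this. Duck intestine carries abundant α2-3-sialylated glycoproteins, which remain fixed in place and bind the lectins. Neuraminidase removes their sialic acid and abolishes staining. Both controls would therefore behave perfectly even if every glycolipid had been lost from both tissues. They show that the reagents detect sialic acid on whatever survived.

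Hot, mildly acidic retrieval could also remove some sialic acid, but the loss at pH 6 over 15 minutes should be modest, and the duck signal argues against wholesale destruction. Lectin preference is a further limit, since MAL-I and MAL-II favour different underlying glycans and neither reports all α2-3-sialylated glycolipids. That would matter even with the lipids preserved.

The blank sections would support only the conclusion that the epithelium has little retained, accessible ligand for these lectins, chiefly on glycoproteins. They would say essentially nothing about whether α2-3-sialylated glycolipids are present. The better test is to extract lipids from fresh or frozen isolated epithelium and analyse the acidic fraction by mass spectrometry or thin-layer chromatography, with α2-3-specific sialidase digestion and standards such as GM3 and sialylparagloboside. For localisation, frozen sections kept free of solvents and detergents can be stained with suitable anti-glycolipid antibodies, alongside a chloroform-methanol-extracted section to confirm that the signal is lipid.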